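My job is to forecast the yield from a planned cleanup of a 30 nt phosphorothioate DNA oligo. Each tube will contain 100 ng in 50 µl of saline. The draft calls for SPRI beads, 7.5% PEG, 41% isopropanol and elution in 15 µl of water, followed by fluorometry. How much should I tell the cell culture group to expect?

Everything depends on the material staying attached while liquid is removed. Loosely held things get left out, however plentiful they were. I remember that rinsing roots strips off clumping Bacillus, so abundant colonizers give modest counts. My equivalent is a strand that may be too short to bind. If I assume a routine yield, I could promise many times what we deliver.

Ordinary single-stranded DNA of 30 nt gives only about 4% recovery at this concentration, against 80% for a 58-mer, and needs about 53% isopropanol to reach half. So I suspect we'd get a few nanograms, though the modified backbone could change that.

I'll propose 54.5%: 234 µl of beads (20% PEG, 2.5 M NaCl) plus 341 µl of isopropanol, tentatively yielding 60 ng. Before promising anything, I'll compare input and eluate there and three points either side.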